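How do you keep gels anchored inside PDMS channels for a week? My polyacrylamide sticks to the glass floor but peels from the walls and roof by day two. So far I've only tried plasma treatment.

Bond the gel covalently with a methacrylate silane. Plasma alone makes PDMS temporarily wettable but gives polyacrylamide nothing to attach to.

Straight after plasma bonding, fill the channels with 2% 3-(trimethoxysilyl)propyl methacrylate in 95% ethanol, adjusted to about pH 5 with acetic acid. Leave for 30 to 60 minutes, rinse with ethanol, dry, and bake at 70 °C for an hour. Cast the same day.

Deal with oxygen too, because it passes through PDMS and stops polymerisation exactly where you need the bond. Hold the chips under vacuum for an hour, degas the precursor, and cure under nitrogen with about 0.1% each of fresh APS and TEMED. Cast in your running buffer to limit volume changes, and store the chips submerged, since PDMS also lets water escape.

Add a large fluorescent dextran to one fresh chip. Immediate streaks along the walls point to oxygen inhibition, while gaps appearing later suggest shrinkage or weak bonding.

If it still peels, graft with benzophenone. Fill with a 10% solution in ethanol for a few minutes, rinse, dry, add degassed precursor and expose to 365 nm UV, finding the exposure on spare chips. In a new design, pillars also help hold the gel.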